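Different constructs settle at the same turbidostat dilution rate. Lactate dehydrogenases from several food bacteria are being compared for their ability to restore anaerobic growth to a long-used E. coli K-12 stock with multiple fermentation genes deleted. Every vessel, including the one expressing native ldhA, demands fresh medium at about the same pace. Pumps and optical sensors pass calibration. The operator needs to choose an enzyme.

The stock itself may be setting the pace, so do not conclude that the enzymes are equivalent. At constant turbidity, growth rate equals flow divided by culture volume. Run the wild-type ancestor and an empty-vector control under identical conditions, and calculate the ldhA rescue's rate as a fraction of the ancestor's. Lactate-only fermentation and plasmid carriage have their own costs, but a severe deficit suggests background damage masking enzyme differences. Recreate only the required deletions in a healthy parent, verify that rescue improves, and rerun every construct.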